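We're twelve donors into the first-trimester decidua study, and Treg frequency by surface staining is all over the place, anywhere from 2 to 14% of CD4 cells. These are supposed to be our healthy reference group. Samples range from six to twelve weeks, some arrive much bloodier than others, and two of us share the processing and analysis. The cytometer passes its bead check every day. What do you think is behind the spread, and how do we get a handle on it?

My best bet is inconsistent gating plus variable blood contamination. Activated decidual T cells can also look CD25-high and CD127-low. I'd check in this order:

1. Regate all twelve files blind, independently, then agree on one template. Flag samples with fewer than 100 Treg events.
2. Plot frequency against bloodiness, operator, processing delay and gestational age. Blood usually dilutes Tregs, so remove clots and wash until clear.
3. Split the next three tissues between you. If results diverge, standardize tissue selection, enzyme lot and digestion time. Digest some PBMCs alongside to check for CD4 or CD25 loss.
4. Add FOXP3, Helios and a viability dye to count live Tregs inside and outside your gate. Some term decidual Tregs express CD127, so CD25-high CD26-low gating may capture more. This may not hold in every lab or the first trimester, so compare purity and recovery before switching.

If split samples agree and FOXP3 confirms the gate, accept the remaining spread as biological. Healthy donors can differ severalfold.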